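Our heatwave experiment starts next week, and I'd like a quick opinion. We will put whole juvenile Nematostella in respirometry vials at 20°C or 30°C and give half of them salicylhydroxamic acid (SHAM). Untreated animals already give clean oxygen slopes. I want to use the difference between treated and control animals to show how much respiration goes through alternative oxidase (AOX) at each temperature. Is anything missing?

A quick subtraction could give your cool animals a negative AOX share and falsely suggest that heat activates the pathway. SHAM or cyanide alone can sharply increase unstressed animals' oxygen use, while stress can abolish or reverse that increase.

At both temperatures, run vehicle, SHAM, potassium cyanide (KCN) and both inhibitors for equal times. Report rate(KCN) − rate(KCN + SHAM) as apparent AOX capacity, which does not measure normal flux. Stimulation isn't seen consistently across labs, so compare each drug with vehicle yourself, and drop the percentages if either raises consumption.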